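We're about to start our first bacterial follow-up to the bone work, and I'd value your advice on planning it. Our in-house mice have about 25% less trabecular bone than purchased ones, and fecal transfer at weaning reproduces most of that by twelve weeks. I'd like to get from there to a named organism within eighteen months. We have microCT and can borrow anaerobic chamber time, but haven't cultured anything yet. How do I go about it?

I'd narrow the community by transfer experiments while building a culture collection in parallel. Each round takes about three months with analysis, so plan for four rounds and one spare. First, bank enough pooled donor material for the whole project, in single-use anaerobic aliquots with 15% glycerol at -80°C.

- In months 1 to 4, transfer untreated, ethanol-treated and 0.22 µm filtered material. Activity after ethanol suggests spore formers, while an active filtrate suggests a virus or soluble factor. Also give in-house weanlings two weeks of vancomycin (0.25 g/L in drinking water) or neomycin, with treated purchased controls because these drugs can affect bone. Sequence both colonies and all groups to find taxa that track with bone loss.

- Over months 1 to 6, culture donor cecal contents on prereduced rich and selective media, including YCFA and blood agar. Pick a few hundred colonies over a week or more, identify them by MALDI or 16S, and bank perhaps 30 to 60 distinct strains. Freeze whole-plate sweeps as well.

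- In months 6 to 9, test the complete isolate pool and three or four subpools, guided by the sequencing.

- In months 10 to 15, split the active pool, then test the best candidates singly and as omissions from the pool. Keep the remaining time for replication and genome sequencing.

Purchased mice suit the fecal transfers, but an isolate may need partners that feces supply and purchased or germ-free mice lack. If an antibiotic removes the deficit through twelve weeks of age while sparing part of the community, test isolates in treated in-house mice, where those partners may survive. Gavage daily for eight days after withdrawal, with untreated and antibiotic-only in-house controls. Suppression may not last that long, in which case use pools and omissions in purchased mice and treat single-strain negatives as inconclusive.

Stick with weanlings of one sex and your twelve-week endpoint, and include vehicle and whole-feces controls every round. Start from about ten to twelve mice per group across at least four cages, refining that with your existing variance and treating the cage as the unit. Confirm engraftment, since a negative result means little without it.

If feces work but the isolates don't, try the plate sweeps. Active sweeps mean you missed something when picking, while inactive ones suggest an uncultured driver or partner. If no single strain works, aim for the smallest active consortium.

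Before any of this, test both colonies by PCR for segmented filamentous bacteria, Helicobacter and murine norovirus. Segmented filamentous bacteria deserve particular attention because they vary between facilities, can reduce bone mass through Th17 responses, and won't grow on plates. If they track with your phenotype, test feces from monocolonized mice directly.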